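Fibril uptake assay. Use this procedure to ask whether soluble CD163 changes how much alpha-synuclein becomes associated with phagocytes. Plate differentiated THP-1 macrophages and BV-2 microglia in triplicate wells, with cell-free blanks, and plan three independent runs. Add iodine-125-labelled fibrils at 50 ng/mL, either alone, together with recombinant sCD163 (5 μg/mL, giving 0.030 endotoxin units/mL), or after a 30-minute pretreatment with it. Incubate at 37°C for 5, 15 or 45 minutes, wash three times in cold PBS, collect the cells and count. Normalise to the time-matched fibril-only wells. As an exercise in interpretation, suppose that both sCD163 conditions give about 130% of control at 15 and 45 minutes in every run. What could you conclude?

Your sCD163 brings a little endotoxin with it, and both cell types can respond to that. However, 0.030 endotoxin units/mL is roughly 3 pg/mL of lipopolysaccharide, far below the nanogram concentrations usually used to alter phagocytosis. It would have to raise association by 30% within 15 minutes, with no further gain from a 30-minute head start. That is an unlikely explanation.

The protein could also act as a carrier. At a hundredfold mass excess over fibrils, it might reduce their loss to plastic and leave more available to the cells. To explain the whole effect, control wells would have to lose roughly a quarter of their tracer, with sCD163 preventing nearly all of that loss. This is implausible in medium containing serum or albumin, where another 5 μg/mL is negligible. It deserves attention if your incubation is protein-free, although the cells already cover and condition much of the surface. In that case, compare the counts remaining in the medium of your blanks with and without sCD163, and include an unrelated protein at the same concentration.

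Finally, cold PBS stops endocytosis and removes free tracer, but it does not reliably strip fibrils from membranes. Surface-bound material could make up much of the signal at these early times. That would matter for a claim about internalisation, but your question concerns cell association, which properly includes both pools.

With blank counts subtracted, you can conclude that adding sCD163 reproducibly increases cell-associated fibrillar alpha-synuclein by about 30% at 15 and 45 minutes in these cells under these conditions. Pretreatment is unnecessary and gives no evident extra benefit. The result does not distinguish sCD163 acting on the fibrils from a rapid action on the cells, and you would need to separate surface from internal label before describing it as increased internalisation.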